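Ten minutes into an assay, the trace from an enzyme refolded with a chaperone can still be curving upward. The chaperone keeps recapturing subunits and delays their assembly, so the initial slope undercounts recoverable enzyme. Any hindered process can look unproductive when timed like an unhindered one.

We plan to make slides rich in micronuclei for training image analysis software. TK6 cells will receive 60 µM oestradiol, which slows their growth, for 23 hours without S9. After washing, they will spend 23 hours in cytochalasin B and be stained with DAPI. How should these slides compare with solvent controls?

Here too, a slowed system gets an ordinary time allowance, so a late response could pass for none.

| Refolding | Slide preparation |
|---|---|
| Chaperone delays assembly | Oestradiol delays division |
| Initial slope | One-day exposure |
| Yield underestimated | Micronucleus induction missed |

Expect slides resembling controls, with few training examples. The cells probably need longer to pass through mitosis with oestradiol present.

The remedies differ, because the enzyme only needs watching for longer, whereas recovery after washout does not replace oestradiol exposure, even at cytotoxic concentrations. Treat for 48 hours, wash, and give 23 hours in 4.5 µg/mL cytochalasin B. Check a pilot slide against a time-matched control before making the batch.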